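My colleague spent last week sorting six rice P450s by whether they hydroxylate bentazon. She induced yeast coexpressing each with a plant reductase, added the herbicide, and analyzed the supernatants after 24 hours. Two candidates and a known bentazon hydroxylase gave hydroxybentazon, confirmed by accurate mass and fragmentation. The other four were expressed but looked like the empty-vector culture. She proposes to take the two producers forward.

Her proposal is sound. The question for a reviewer is whether this assay could reveal turnover of this particular herbicide. Sometimes it cannot. Yeast carrying an active enzyme may yield nothing from nicosulfuron, probably because too little enters the cells, and a control fed some other herbicide would leave that failure hidden. Such a screen would have to be repeated with microsomes and NADPH.

Here the substrate is bentazon, for which intact cultures work well, and the known hydroxylase converted it under the very conditions used for the candidates. Delivery of the herbicide, the cells' NADPH supply and detection of the product were therefore all adequate. The empty-vector culture also excludes the yeast itself as the source of the product.

She should advance the two producers and list the other four as giving no detectable bentazon hydroxylation in 24-hour cultures. Rescreening in microsomes is unnecessary for this decision. Her report should present the peaks as evidence of turnover, since culture supernatants do not provide specific activities.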